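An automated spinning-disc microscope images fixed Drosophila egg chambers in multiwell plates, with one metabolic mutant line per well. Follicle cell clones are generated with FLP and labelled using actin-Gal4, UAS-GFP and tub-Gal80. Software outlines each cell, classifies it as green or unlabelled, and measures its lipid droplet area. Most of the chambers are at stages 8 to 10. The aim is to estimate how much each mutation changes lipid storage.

Consider the two routes by which a cell becomes green. It can lose Gal80 through recombination, becoming mutant. From stage 6, it can also express GFP despite Gal80, probably because actin-Gal4 exceeds what can be repressed. The software pools both kinds.

Let m be the mutant fraction and L the chance that a non-mutant cell is green. If all mutants are green, the total green fraction is

G = m + (1 − m)L.

Hence m = (G − L)/(1 − L), and the non-mutant share of green cells is f = 1 − m/G. Those cells contribute no defect, so

measured difference ≈ (1 − f) × true difference.

Hypothetical values of L = 0.2 and G = 0.4 give m = 0.25, hiding over a third of the effect. The procedure follows from this.

1. Avoid the second route. Stage the chambers and accept GFP calls only before stage 6. For later stages, remake clones marked by loss of ubiquitin-driven nuclear RFP.

2. Protect that marker, because damage can erase fluorescence and staining from healthy-looking cells. Dissect gently with needles, and load plates only after fixation, using 1000 µl tips. Seek twin spots outside polar and stalk cells, question patches with residual marker or dimmed adjacent nurse cells, and reject those with condensed DNA and diffuse nuclear signals. These checks may miss damage, so include identically handled ovaries unable to form clones.

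3. Measure L per stage in matched FLP-free flies, reared, stained and imaged identically. This matters because the leak has been observed but not quantified. Merely omitting heat shock allows spontaneous clones.

4. Calculate f as a rough guide to existing plates, assuming equal leakage in both groups. Rely on a software threshold only if it separates leaky cells from independently verified mutants.

5. Compare both labelling schemes at one stage. Unaffected cells that disappear with independent marking were probably misclassified, whereas those that persist invite a biological explanation.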